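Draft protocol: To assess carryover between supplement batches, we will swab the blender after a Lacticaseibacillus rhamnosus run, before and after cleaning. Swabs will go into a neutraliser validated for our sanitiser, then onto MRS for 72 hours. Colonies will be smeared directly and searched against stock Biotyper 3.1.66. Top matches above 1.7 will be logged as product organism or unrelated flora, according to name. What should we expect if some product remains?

Comments: Residual sanitiser could suppress growth, but the validated neutraliser deals with that.

Notice that the log treats any different name as a different organism, even when the match is weak and the two are close kin. Identification by resemblance can scatter a single population across neighbouring names. The likely reasons are similar profiles, variable preparation and incomplete strain coverage, although none is proven.

Expect residue to appear mostly as L. rhamnosus, with some colonies possibly called L. zeae. A quarter is a rough guide, drawn from one laboratory, and your strain may differ. Those colonies would be filed as unrelated flora, understating carryover. A swab yielding only one or two could wrongly clear the blender.

For a directly spotted probiotic on this library, L. zeae at 1.7–2.0 most likely means L. rhamnosus. Its thirteen reference spectra don't prevent the miscall. Please add these steps:

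1. Log such colonies as suspected carryover, and keep them.
2. Respot with 70% formic acid, which may improve the spectra.
3. Test first with L. rhamnosus primers known to exclude L. zeae and L. casei. Use both of those and L. paracasei as negative controls, and L. rhamnosus as the positive.
4. Take negatives with amplifiable DNA on to L. casei and L. paracasei assays.
5. Confirm positives independently, and count them with the product organism before signing off the cleaning.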